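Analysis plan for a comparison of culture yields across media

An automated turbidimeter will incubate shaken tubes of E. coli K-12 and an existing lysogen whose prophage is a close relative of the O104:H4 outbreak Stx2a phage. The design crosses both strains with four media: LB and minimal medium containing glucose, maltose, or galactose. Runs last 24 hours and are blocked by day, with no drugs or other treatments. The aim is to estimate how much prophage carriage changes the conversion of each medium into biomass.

Final turbidity will be interpreted as metabolic yield only after lysis has been assessed in that medium. Lysogens of this phage group can match the parent during exponential growth in LB, then fall early in stationary phase to roughly 10-30% of its final OD. Induction without an added inducer is the likely cause. A strain-by-medium analysis of endpoints alone would misreport that loss as inefficient nutrient use.

1. We will verify the phage's identity and run a pilot curve in the instrument, measuring uninduced phage release in parallel. The pilot will fix the timing and depth of any decline. Evidence for the crash is narrow, its trigger is unknown, and tube aeration may alter it. Titers alone will not be taken to show a fall in OD.

2. Every tube will be read throughout the 24 hours. We will report doubling time, peak OD, final OD, and fractional loss, defined as 1 − final/peak. Where LB carryover produces two growth phases, doubling time will come from the second.

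3. For every medium, the exponential starter and final whole culture will undergo qPCR for a phage gene and a chromosomal reference. We will calculate ΔCt = Ct(phage) − Ct(reference), then ΔΔCt = ΔCt(final) − ΔCt(starter). The fold increase, 2^(−ΔΔCt), will be treated as semi-quantitative.

4. Conditions showing both falling OD and a large copy increase will be classed as consistent with induction. Their endpoints will not be used as estimates of conversion efficiency.

5. Across the minimal media, we will plot yield relative to the parent against copy increase. Defects that do not track the increases will support a separate metabolic cost. Defects that do track them will not be assigned to metabolism.

6. Survivors will be tested for prophage retention by colony PCR. Viable counts before, during, and after any decline will provide a further check of cell death.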